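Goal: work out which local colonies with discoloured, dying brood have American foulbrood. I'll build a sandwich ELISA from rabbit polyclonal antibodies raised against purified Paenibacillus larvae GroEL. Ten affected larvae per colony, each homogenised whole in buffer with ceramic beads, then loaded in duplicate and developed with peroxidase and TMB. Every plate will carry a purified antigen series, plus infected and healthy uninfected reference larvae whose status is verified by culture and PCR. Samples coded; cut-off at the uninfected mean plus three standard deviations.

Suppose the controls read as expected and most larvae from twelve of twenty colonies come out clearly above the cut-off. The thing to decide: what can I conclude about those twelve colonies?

Let's start with what goes into the tube. We homogenise a whole dying larva, so the beads release proteins from every bacterium in it. In American foulbrood, that means abundant Paenibacillus larvae. In European foulbrood, it means Melissococcus plutonius, often with Paenibacillus alvei, enterococci or Brevibacillus. Brood killed by viruses or chilling can also become overgrown. All these bacteria make plenty of GroEL.

Next we reach the capture and detection antibodies. GroEL is among the most conserved bacterial proteins, and a polyclonal serum recognises many sites along it. Purifying the immunogen doesn't remove the shared ones. Related GroEL can therefore be captured, bind the detector and turn TMB just as our target does. Would that be enough to matter? Our cut-off sits just above healthy larvae, which carry few bacteria, whereas diseased ones may carry orders of magnitude more. Even weak cross-reaction could clear it, and with P. alvei we should expect strong cross-reaction.

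Now we follow the controls. The antigen series and infected references show that we detect P. larvae GroEL, and the healthy references show that normal larval material gives little signal. None represents a larva dying of something else, which is precisely what we need to distinguish. Ten concordant larvae don't help, since nestmates usually share the disease.

We should also ask what gets left behind. Late remains contain mostly tough spores and degraded protein, so some true cases could read low. That matters less for dying larvae, but it limits our confidence in the eight negatives.

So we can conclude that the twelve colonies contain GroEL-like antigen, probably from heavy bacterial growth, but we cannot say which have American foulbrood. We should test their retained homogenates by P. larvae-specific PCR and culture, add M. plutonius PCR, and meanwhile restrict hive movements and follow local reporting rules. For diagnosis, the ELISA needs validating against other brood diseases, and probably species-specific antibodies.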